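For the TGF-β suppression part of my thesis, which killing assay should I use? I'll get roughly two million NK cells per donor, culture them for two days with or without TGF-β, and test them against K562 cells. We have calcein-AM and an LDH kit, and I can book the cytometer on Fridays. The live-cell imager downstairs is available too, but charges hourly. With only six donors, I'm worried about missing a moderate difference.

I'd use flow cytometry. It scores death in individual targets, avoiding calcein's spontaneous leakage and the LDH released by dying NK cells, so a moderate difference is easier to see.

1. On Wednesday, split each donor's cells with or without 10 ng/mL TGF-β1. Give both low-dose IL-15, around 1 to 2 ng/mL, since strong stimulation can mask suppression.
2. On Friday, wash and recount live NK cells, so that poorer survival isn't mistaken for poorer killing.
3. Plate 10,000 CellTrace Violet-labelled, log-phase K562 per round-bottom well at effector-to-target ratios of 5, 2.5, 1.25 and 0.6 in triplicate. This needs about 280,000 NK cells per condition. Include targets alone and a heat-killed staining control.
4. Spin briefly, incubate for four hours, then chill and add a viability dye and counting beads to account for disintegrated targets.
5. Calculate each curve's area and compare conditions with a paired t-test, with donors as your six replicates.

Pairing is your best protection against donor variation, so always run both conditions on one plate. Practise once on spare cells to check that control killing spans roughly 20 to 70%. Suppression should largely survive the wash, but some may need ongoing signalling, so if it looks weak in practice, try adding TGF-β back to the treated cells during killing, with matching target-only wells.

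If donors can't fit the Friday schedule, calcein release is a good fallback, provided you use it for all six. The imager is only worth paying for if kinetics or serial killing become part of your question.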